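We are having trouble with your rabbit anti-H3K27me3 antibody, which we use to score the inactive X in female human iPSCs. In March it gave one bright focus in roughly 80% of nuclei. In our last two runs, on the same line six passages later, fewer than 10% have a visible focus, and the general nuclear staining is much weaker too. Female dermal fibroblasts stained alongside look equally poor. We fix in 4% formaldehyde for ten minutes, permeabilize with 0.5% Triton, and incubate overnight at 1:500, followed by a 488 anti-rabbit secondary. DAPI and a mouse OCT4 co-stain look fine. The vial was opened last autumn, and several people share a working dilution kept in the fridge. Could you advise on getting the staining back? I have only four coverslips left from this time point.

The shared working dilution has most likely deteriorated. X erosion can remove foci in iPSCs, but would not explain the poor fibroblast staining. Save your four coverslips in PBS at 4°C and test on fibroblasts first.

1. Compare the shared dilution with a fresh 1:500 dilution from the vial. If fresh works, discard the shared tube.
2. In parallel, pair fresh primary with another anti-rabbit secondary, since mouse OCT4 does not test yours. If only this works, replace the secondary.
3. If all remain weak, replace the primary, and send us its lot number.

Once fibroblasts show clear foci, stain one iPSC coverslip alongside them. Bright nuclei without foci would then suggest erosion as well, which XIST RNA-FISH can check. In future, dilute on the day and store the stock as the datasheet directs.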